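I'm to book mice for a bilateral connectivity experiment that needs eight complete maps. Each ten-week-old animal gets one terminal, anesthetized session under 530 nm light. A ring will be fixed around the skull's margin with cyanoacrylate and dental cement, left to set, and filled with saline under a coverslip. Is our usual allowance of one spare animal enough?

Self-hardening adhesives near an imaging field make me wonder about unusable maps. Anything that solidifies before I can correct it may keep its bubbles and drying marks for good. Spread over the skull, these products can leave blind spots, each taking its mirror partner out of the analysis. Labs disagree on how often, so with a glued window I would check our loss rate and favor NOA61, which can be tidied before UV curing.

But that problem requires the light to pass through the hardened material. Ours stays at the margin. Above the bone there is only saline and glass, and if my ordinary look while focusing reveals a bubble, I can refill the ring. There are no adhesive blind patches to budget for. I'll keep the preparation and book nine mice.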